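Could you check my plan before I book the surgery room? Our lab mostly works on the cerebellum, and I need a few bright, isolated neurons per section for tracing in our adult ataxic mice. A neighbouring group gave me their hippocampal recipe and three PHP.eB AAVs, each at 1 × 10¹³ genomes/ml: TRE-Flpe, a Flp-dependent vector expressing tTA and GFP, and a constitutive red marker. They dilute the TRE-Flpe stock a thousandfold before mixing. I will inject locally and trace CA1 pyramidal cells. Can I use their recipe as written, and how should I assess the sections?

Yes, use it as written. A borrowed recipe causes trouble when it moves to a different cell type. A neuron lights up only after leaky Flpe from the driver recombines the tTA-GFP amplifier and starts positive feedback, and the chance of that varies between cell types. Purkinje cells, for example, need roughly 30–300 times more driver than hippocampal cells. Your target is CA1, however, so the recipe is being used on the cells it was meant for.

1. Dilute the driver a thousandfold, using three tenfold steps to avoid pipetting tiny volumes.

2. Combine 3 µl of undiluted amplifier, 1 µl of diluted driver and 1 µl of twofold-diluted red marker. The amplifier then makes up 60% of the mixture.

3. Record the ratio as (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume). Your equal titres cancel, leaving (1 ÷ 1,000) ÷ 3, or 1:3,000. This sits within the usual CA1 range of 1:10,000 to 1:1,000.

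4. Inject about 250 nl into CA1 at each site.

5. After three weeks, section the tissue and examine native fluorescence. You should not need immunostaining.

6. Count green cells among the red pyramidal cells. Expect a small minority, somewhere from a few percent to about a tenth. Weak red fluorescence would point to a delivery problem, so check the injection before altering the mixture.

7. Trace cells slightly away from the injection centre, where labelling is less dense and arbors are easier to separate.

Look at the first animals before injecting the rest, as you would with any new stocks. If you want somewhat more or fewer cells, change only the driver dilution and leave the amplifier concentrated. Should you extend survival well beyond three weeks, check cell health, because prolonged tTA and Flpe expression may be toxic.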